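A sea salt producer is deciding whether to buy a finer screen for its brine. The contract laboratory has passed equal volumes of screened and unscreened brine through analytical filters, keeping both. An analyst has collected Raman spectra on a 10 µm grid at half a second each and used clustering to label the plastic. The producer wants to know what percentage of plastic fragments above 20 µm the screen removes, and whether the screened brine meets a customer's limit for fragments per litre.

**1. Can the labelled maps support the purchase?**

They cannot do so alone. Brief exposures yield weak spectra, particularly near edges, and these go unlabelled. Fragments shrink, split or drop out, so counts may be around twofold low and areas around threefold low. The brine could falsely pass the limit. The error need not cancel in the removal percentage either, because screening changes the sizes present.

**2. How should the two figures be obtained?**

Let a photograph supply number and size, and let spectra supply identity. Clamp each filter flat and image it in darkfield, with more than about 50 pixels covering the smallest target. If particles touch, prepare a filter with less brine.

Blur slightly, then compare each pixel with its Gaussian-weighted local mean minus a constant, since one global threshold can miss many particles. Begin with a 49-pixel window for large particles and a 9-pixel window for small ones. Adjust the windows, constants and size boundary against several hand-marked images to minimise mean relative error in count, total area and summed Feret (calliper) diameters. Inspect misses and false positives separately, as they offset each other.

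Collect about 20 s of signal at each centre, moving well into the material for curved or hollow pieces, and match it to a library. Probe some particles at several spots to confirm that one suffices.

If a random n of N detected particles includes k plastic fragments, concentration is C = kN/(nV), where V is the volume represented by the imaged area. Compare the screened concentration with the limit. Percentage removal is 100 × (1 − screened C/unscreened C).

**3. Could the analyst just rescale the maps?**

No, because experience differs among laboratories and no general factor exists. To see what happened here, overlay maps and photographs, reunite split fragments and remeasure unlabelled particles for longer. Mapped area divided by confirmed optical area estimates the recovery.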